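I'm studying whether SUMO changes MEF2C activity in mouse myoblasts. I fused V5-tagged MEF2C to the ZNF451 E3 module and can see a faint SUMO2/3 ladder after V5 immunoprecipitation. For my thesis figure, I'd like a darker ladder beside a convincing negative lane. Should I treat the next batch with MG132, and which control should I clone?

Your ladder forms as the module helps attach SUMO2/3 drawn from the cell's free pool. MG132 ties that pool up on other proteins, which is probably why it can make such ladders fainter. Prepare the figure from untreated myoblasts. For the negative lane, mutate both SUMO-interacting motifs, as one intact motif can sustain activity in cells.

Experience varies among labs, so treat one extra dish and compare SUMO2/3 signal divided by V5 signal against a vehicle control. Use the drug only if that ratio rises on repeated attempts.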